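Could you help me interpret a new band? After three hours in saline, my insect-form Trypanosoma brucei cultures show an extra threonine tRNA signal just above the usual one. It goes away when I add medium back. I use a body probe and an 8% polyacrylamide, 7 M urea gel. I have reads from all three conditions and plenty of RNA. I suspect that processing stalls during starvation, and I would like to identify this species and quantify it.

Most people would first size the band against a ladder and call it a longer precursor. That fails here, because threonine tRNA that has lost its 3′ CCA runs slightly above mature tRNA in exactly your system. Your extra species is probably three nucleotides shorter.

Start with the decisive experiment. Run untreated RNA, RNA deacylated in mild alkali, and deacylated RNA incubated with CCA-adding enzyme, alongside a fed sample. If alkali alone removes the band, charging explains it. If it survives alkali but descends to the mature position with the enzyme, it was missing its tail. Also try leader and trailer probes, which should detect the band if your precursor idea is right.

Next, sort your reads into complete, partial and absent tails, using references with CCA appended. Tailless reads should peak in starvation, although their percentage need not equal the blot's.

If those results match your refeeding pattern, divide the upper signal by the sum of both doublet signals. Keep the much smaller 3′ half out of that sum.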